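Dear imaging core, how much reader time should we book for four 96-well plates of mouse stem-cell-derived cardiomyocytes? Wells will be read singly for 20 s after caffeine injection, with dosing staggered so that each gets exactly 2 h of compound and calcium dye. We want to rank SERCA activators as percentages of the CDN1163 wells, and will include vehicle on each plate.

Unequal incubation would normally worry us with sequential reads, but your staggering solves it. The booking depends instead on an assumption that your standard changes the height of the response and leaves its shape alone. When a standard also delays recovery, a short window cuts off the evidence, and a possibly exaggerated response becomes everyone's yardstick.

In HL-1 cells, CDN1163 given for 2 h increases the caffeine peak, but rising doses also push half-decay from some 3 s to 50 s. Other activators keep to 3–5 s. Slower Na⁺/Ca²⁺ exchange is the suggested, unproven cause. If your cells follow suit, 20 s wouldn't capture the decay, and cleaner compounds might be undersold.

Book a pilot of vehicle and top-dose CDN1163 first, with 10 s of baseline and readings every 2 s or faster for three minutes. If you need that whole window, allow about five hours per plate and restagger accordingly. Give every well the same window, since each needs a half-decay as an off-target check. We'll export that alongside amplitude as a percentage of same-plate vehicle, leaving CDN1163 as a responsiveness control only.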